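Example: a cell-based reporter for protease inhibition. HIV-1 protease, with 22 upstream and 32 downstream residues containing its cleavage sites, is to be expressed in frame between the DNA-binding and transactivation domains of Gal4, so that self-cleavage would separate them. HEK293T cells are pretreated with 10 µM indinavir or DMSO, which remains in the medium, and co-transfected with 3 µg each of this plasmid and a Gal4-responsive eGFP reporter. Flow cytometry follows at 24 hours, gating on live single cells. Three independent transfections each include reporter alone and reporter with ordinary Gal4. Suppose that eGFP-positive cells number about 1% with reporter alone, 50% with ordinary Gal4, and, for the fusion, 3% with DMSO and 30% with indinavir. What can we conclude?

The fusion works as a reporter of HIV-1 protease inhibition in these cells. Indinavir raises the proportion of green cells tenfold, from 3% to 30%, as expected if active protease cuts the transcription factor apart and the drug keeps it intact.

The controls set the scale. Reporter alone gives a background of 1%, and ordinary Gal4 gives 50%, a practical ceiling for these transfection conditions. After subtracting background, the fusion reaches about 4% of the ordinary Gal4 response with DMSO and about 59% with indinavir.

One might wonder whether placing a whole protease and its flanking residues between the two domains would disable Gal4. That would also explain the dark DMSO cells, but it predicts that they would stay dark with indinavir, since preventing cleavage cannot rescue a protein that is inactive when whole. Instead, 30% turn green, so the intact fusion clearly activates transcription. This fits the modular nature of Gal4, whose activation domain mainly needs to be tethered to the DNA-binding domain and tolerates a wide range of intervening sequences.

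The low DMSO value therefore reflects efficient self-cleavage. The released DNA-binding domain can still occupy the Gal4 sites, but it has no activation domain with which to drive eGFP. Because indinavir is present before transfection and throughout the 24 hours, newly made fusion is protected from the outset, and eGFP has time to accumulate.

The gap between 30% and 50% could come from some remaining cleavage or from somewhat lower expression or activity of the fusion. The 59% figure thus describes reporter response and should not be read as the fraction of enzyme inhibited. The assay gives a clear positive signal for protease inhibition in living cells, with low background and a useful tenfold window.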